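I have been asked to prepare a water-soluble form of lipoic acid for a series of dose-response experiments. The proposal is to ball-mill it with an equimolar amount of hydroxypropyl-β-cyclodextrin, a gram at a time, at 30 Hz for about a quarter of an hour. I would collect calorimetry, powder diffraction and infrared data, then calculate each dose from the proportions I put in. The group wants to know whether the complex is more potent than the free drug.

A quick job could make the complex look less potent than it is. Milling like this can leave the powder roughly a third short of lipoic acid, even with the jar at 20 °C. I would still see a vanished melting peak, weak diffraction and a shifted carbonyl band, and would underdose without noticing. The size of the shortfall is too uncertain for a fixed correction.

I will change the preparation.

1. Per gram of solids, I will dissolve 0.87 g of cyclodextrin in 50 mL of water, then dissolve 0.13 g of lipoic acid in it at 40 °C.
2. I will spray-dry at about 4.4 mL/min with a 120 °C inlet, aiming for a 54 °C outlet.
3. Before dosing, I will dissolve several portions in 1:1 methanol and water and run HPLC on a C8 column at 215 nm. I will compare with nominal loading and troubleshoot anything well above 100%.
4. I will store the powder in darkness, as it stays light-sensitive.

Can I count on this working? Yes, for this pair spray-drying keeps essentially all the drug, although the powder flows very poorly. That does not vouch for my own handling, so the assay stays.

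If the group insists on milling, I will weigh the input and collected powder, then assay several fully dissolved portions, a thorough methanol rinse of the jar and balls, and a small unmilled mixture dissolved whole. That control must read near 100%, or the assay needs fixing. Powder uniformly near 100% permits continued milling. Otherwise, I will total the drug in all the powder and rinse, since it is unsettled whether it degrades or stays on the equipment. Full recovery means homogenizing and dosing by measured content. A large deficit makes degradation likely and rules out the mill.

My proposal will be to spray-dry and assay.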